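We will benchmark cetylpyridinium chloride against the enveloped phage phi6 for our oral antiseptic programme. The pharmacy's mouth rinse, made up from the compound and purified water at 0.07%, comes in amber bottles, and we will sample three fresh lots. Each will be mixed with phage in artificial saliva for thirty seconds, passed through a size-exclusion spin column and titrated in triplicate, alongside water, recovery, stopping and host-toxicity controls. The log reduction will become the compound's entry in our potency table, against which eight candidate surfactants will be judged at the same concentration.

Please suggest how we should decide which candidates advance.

Your benchmark can fairly be credited to the compound, since the rinse contains no alcohol, flavouring or other active ingredient. Three fresh lots in amber bottles leave little concern about degradation. Equal mass concentrations will mean different molarities, but that is a reasonable basis for choosing a rinse ingredient.

I looked harder at the column, which stops a reaction by retaining small molecules while virus passes through. At 0.07%, cetylpyridinium chloride is about 2 mM and probably partly micellar in salty artificial saliva. Micelles, or surfactant bound to any mucin present, may travel with the phage and continue killing beyond thirty seconds. Your stopping and host-toxicity controls should expose that, so I would trust the benchmark if they pass. Their success would not transfer to the candidates, however. A surfactant forming larger or more persistent micelles could escape the column and appear more potent simply through longer exposure.

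There is also a fair chance that the benchmark will leave no plaques, given how vulnerable the phi6 envelope is to surfactants. Its table entry would then be a lower bound. That would prevent you from ranking the strongest compounds, but would still let you identify those worth advancing.

I would go ahead, running the stopping and host-toxicity controls for each candidate and accepting its result only if fresh phage added to its column eluate survives as well as in the water eluate over the usual delay before plating. Calculate reductions against the column-processed water control, treating triplicate titrations as one measurement. Advance candidates that come within a margin of the benchmark fixed beforehand, for which half a log is reasonable, or that exceed it. If the benchmark reaches the detection limit, advance those that also reach it and record them as tied. A candidate that fails the stopping control should stay unranked until it can be stopped properly.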